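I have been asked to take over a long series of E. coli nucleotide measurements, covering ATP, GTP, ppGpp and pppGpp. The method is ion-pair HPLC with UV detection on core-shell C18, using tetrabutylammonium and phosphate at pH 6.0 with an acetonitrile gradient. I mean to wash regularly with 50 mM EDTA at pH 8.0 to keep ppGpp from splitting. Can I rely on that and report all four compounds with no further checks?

For restoring peak shape, yes, on the packing where this behaviour is known. There, ppGpp breaks into overlapping sharp and flat parts after 30–50 runs, and EDTA brings it back. The wash sharpens triphosphates too. I would be wasting a column said to last about 250 runs if I discarded it at that point. Metal buildup is the probable explanation, but I do not need to settle that to use the wash.

For reporting all four compounds, no. ATP and GTP are fine. Even on a washed column, though, I will typically see no basal ppGpp, only a poorly resolved peak after starvation, and no pppGpp. This matters most, because a handsome standard could persuade me to trust bad extract numbers.

So I need a second run on a strong anion exchanger, 5 µm and 4.6 × 150 mm. I will elute isocratically with 0.36 M NH4H2PO4 at pH 3.4 containing 2.5% acetonitrile, at 1.5 mL/min and 26 °C, reading at 252 nm. About 5 OD600 units of cells will let me detect basal ppGpp. I will get induced pppGpp, but not its resting level. Peaks come earlier as that column ages, so I will spike standards into lysate every 10–20 runs.

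For the C18, I will first look up whether it tolerates pH 8.0. The order is then mostly water, EDTA, mostly water again, and re-equilibration, since EDTA can precipitate in acetonitrile. Nobody has pinned down the ideal spacing, so I will begin with every 20–25 injections.

My packing might behave differently, and a freshly thawed ppGpp standard every tenth injection will tell me. If it departs from the new-column trace, I wash and reinject. Recovery means I carry on. Otherwise I suspect damage or other fouling, but buy a replacement only if ATP and GTP have suffered too.

I will book both columns and split every extract between them.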